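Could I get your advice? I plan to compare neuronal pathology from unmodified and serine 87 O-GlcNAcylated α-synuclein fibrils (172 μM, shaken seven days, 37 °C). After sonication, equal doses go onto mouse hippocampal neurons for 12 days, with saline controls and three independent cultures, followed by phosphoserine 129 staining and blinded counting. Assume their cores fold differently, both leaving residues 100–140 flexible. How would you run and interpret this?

I'd run it as planned and read phosphoserine 129 staining as a fair comparison of the pathology each preparation seeds. If the modified fibrils give fewer inclusions with similar neuronal survival, they are less effective at inducing pathology in these cells.

The thing I'd think through is whether the modified fold, once copied by the neurons' own α-synuclein, could block phosphorylation and leave aggregates unstained. For that, serine 129 would have to be buried or otherwise kept from kinases and the antibody. But it lies about thirty residues into a tail that stays flexible in both folds, and it is well away from the sugar at 87. The aggregates you count will also be built mostly from endogenous mouse protein, with that same exposed tail. Twelve days gives plenty of time for phosphorylation, so I wouldn't expect a different core to hide them.

In practice, I'd pellet each assembly reaction and measure how much protein became fibrillar, so that equal doses mean equal fibril mass. Then I'd sonicate them identically, check that fragment lengths are similar, and add roughly 70 nM in monomer equivalents at about a week in culture. Each culture should carry all three conditions in several wells. After 12 days, fix and stain for phosphoserine 129 with a neuronal marker, image at fixed settings, and score inclusions or stained area per neuron blind, recording neuron numbers too.

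For analysis, I'd average wells within each culture and compare treatments within cultures, giving an n of three. Saline should show almost no inclusions, while unmodified fibrils should produce clear neuritic threads and some cell body inclusions. Against that, a consistent drop with modified fibrils means weaker seeding of pathology, a rise means stronger seeding, and similar counts mean no difference that three cultures can resolve.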